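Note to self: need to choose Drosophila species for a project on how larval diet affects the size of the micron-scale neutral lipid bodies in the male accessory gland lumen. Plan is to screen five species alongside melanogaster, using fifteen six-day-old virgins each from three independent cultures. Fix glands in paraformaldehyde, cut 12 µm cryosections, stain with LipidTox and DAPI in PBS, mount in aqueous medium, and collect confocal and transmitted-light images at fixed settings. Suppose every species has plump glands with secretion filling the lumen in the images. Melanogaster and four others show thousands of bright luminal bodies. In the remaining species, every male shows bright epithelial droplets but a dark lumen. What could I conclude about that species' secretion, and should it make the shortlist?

The odd species would have a dark lumen in fifteen males from each of three cultures, or fifteen across them, and either way a bad vial or dissection is an unlikely explanation. Six-day-old virgins have had days to accumulate secretion without spending it on mating, and their plump glands argue against immaturity or emptying.

Sectioning opens the lumen, and paraformaldehyde doesn't fix neutral lipid, so washout deserves thought. However, the secretion is still there in the images. A one-micron body is small beside a 12 µm section, and only about a sixth of such bodies would meet a cut face. Most should remain buried in fixed protein, with no solvent or detergent to dissolve them. Surface losses could trim a count of thousands, but would hardly reduce it to zero in every male while leaving the surrounding material behind.

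Poor staining also fits badly. A small dye should cross a few microns of gel in seconds to minutes, even if slowed a hundredfold relative to water. The bright epithelial droplets show that dye and optics worked in those very sections, and the other five species show that the preparation can preserve luminal bodies. Fixed settings could hide faint objects, but a micron-wide neutral lipid core should be roughly as bright as a similar droplet next door.

Size does limit the interpretation. A particle 50 nm across holds about one eight-thousandth of the volume of a one-micron body, so modest amounts of finely dispersed lipid could disappear into the background. Polar lipids would also stain poorly. Darkness therefore doesn't establish that the secretion is free of lipid, or that the species could never make bodies on another diet.

I would conclude that this species' secretion lacks detectable micron-scale neutral lipid bodies at this age and on this food, and I would be fairly confident that the difference is biological. I would leave it off the shortlist without further testing and choose among the four positive species alongside melanogaster, because a project on body size needs bodies to measure.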